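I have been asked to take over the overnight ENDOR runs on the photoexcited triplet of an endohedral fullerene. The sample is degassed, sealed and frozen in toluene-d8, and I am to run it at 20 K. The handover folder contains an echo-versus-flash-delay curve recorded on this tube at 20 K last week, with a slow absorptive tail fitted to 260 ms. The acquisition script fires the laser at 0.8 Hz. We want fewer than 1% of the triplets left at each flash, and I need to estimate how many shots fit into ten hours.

My first question is whether the lifetime belongs to the sample I will be running. With decay this slow, about 4 s⁻¹, a number borrowed from ordinary toluene could be too short. Protonated solvent can contribute something like 1 s⁻¹ even when the molecule has no hydrogen, so moving to a deuterated glass would call for a longer wait and a fresh measurement.

But the curve in the folder came from this very tube, already in toluene-d8, at the temperature I will use. Whatever deuteration does to the decay is included in the 260 ms. Scaling it up would count the effect twice and waste spectrometer time.

I can simply do the usual arithmetic. The limit for 1% survival is 1/[0.260 s × ln(100)], or about 0.84 Hz. At 0.8 Hz the flashes are 1.25 s apart, leaving exp(−1.25/0.260), or about 0.8%. That meets our requirement. I will leave the script alone and schedule 28,800 shots for the night.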